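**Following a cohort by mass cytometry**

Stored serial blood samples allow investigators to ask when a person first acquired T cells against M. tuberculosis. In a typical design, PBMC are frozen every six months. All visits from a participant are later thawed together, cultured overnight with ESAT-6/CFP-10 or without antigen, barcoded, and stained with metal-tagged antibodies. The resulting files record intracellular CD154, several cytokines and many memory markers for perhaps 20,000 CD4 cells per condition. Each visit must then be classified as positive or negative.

The classification depends chiefly on which cells are counted. CD154 is attractive because it marks activated CD4 cells regardless of the cytokine they make. After thawing and overnight culture, however, its background can be high, and changing the detector does not alter what happened in the well. At 0.5% background and 20,000 cells per condition, counting alone gives a 95% uncertainty near ±0.14 percentage points on the difference. Stimulation may add non-specific activation as well.

Consequently, many visits preceding conversion on an interferon-gamma release assay (IGRA) can look positive by subtracted CD154, and conversion itself may pass unnoticed. Sensitisation is then dated too early and assigned to too many people. IFN-γ, TNF and IL-2 responses generally start near zero and rise distinctly.

The analyst should first inspect unstimulated frequencies marker by marker, then combine those three cytokines into one gate that accepts a CD4 cell expressing any of them. Cells bearing CD154 without cytokine are reported apart. For every visit, positive and total counts from the two conditions are compared using MIMOSA, a Bayesian mixture model, or else one-sided Fisher's exact tests with Benjamini–Hochberg adjustment.

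A visit is positive when two conditions hold together: the false discovery rate is at most 0.01, and the stimulated frequency is at least three times the unstimulated one. A background of 0.04% therefore demands 0.12% or more, as well as significance. Memory markers are interpreted only at positive visits, since their proportions are not adjusted for background. The rule sacrifices some weak responses, particularly soon after conversion.

The evidence on CD154 is narrow, and laboratories have reached differing results. It may not apply to brief stimulations or combinations of surface activation markers, and some cytokine-negative responses may be real. Investigators should therefore process IGRA-negative and IGRA-positive cohort members identically, preferably including visits that bracket conversion, and verify that their chosen readout discriminates between them.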